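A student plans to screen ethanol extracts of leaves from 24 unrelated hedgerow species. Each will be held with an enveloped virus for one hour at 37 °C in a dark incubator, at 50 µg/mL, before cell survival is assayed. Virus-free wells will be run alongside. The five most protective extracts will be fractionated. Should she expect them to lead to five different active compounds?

Although the species are unrelated, every sample comes from the same kind of tissue. Samples of common origin have constituents in common, and one highly active shared constituent can make a single finding look like many.

Green tissue extracted in alcohol usually yields some pheophorbide A from the breakdown of chlorophyll. At 0.1% by mass, her incubations would contain 50 ng/mL, enough for strong protection in a sensitive assay even without illumination during that hour. Some of her five fractionations could thus end at the same known pigment, while more interesting extracts go unexamined.

How many cannot be foretold, since laboratories report mixed results. She should test whether this trace explains each hit in full. That requires its concentration in every extract, from HPLC at 650 nm against an authentic standard, and a curve for the pure pigment from three independent runs of her own assay. Where the curve predicts nearly complete protection, she must dilute the extract to reveal anything else. She should then select non-toxic extracts protecting above 80% and significantly above prediction, starting with about ten percentage points for assay noise and allowing also for error in the curve.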